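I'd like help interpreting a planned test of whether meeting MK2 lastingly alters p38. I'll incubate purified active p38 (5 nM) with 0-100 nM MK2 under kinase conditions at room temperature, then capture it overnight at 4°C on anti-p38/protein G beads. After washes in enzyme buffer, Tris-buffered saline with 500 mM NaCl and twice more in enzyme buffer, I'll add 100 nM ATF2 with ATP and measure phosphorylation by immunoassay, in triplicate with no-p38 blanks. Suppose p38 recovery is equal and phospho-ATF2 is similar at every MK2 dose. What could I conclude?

You could conclude that exposure to up to 100 nM MK2 causes no detectable change in p38's activity towards ATF2 that persists through overnight capture and washing, provided the assay is in its linear range.

MK2 binds tightly enough that carryover is worth considering, but retained inhibitory MK2 would lower phospho-ATF2 as the dose rose, and your result is flat. To conceal a lasting change, it would have to cancel an activation almost exactly at every dose, which is implausible, especially after four washes including high salt. With equal recovery, similar signal means similar activity per p38 molecule, so any effect MK2 has while present appears to be reversible.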